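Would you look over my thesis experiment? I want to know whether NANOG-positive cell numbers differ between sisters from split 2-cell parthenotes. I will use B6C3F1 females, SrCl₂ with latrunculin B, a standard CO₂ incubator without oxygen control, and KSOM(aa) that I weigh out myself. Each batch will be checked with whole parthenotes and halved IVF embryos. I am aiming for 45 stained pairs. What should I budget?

Hold the budget until you have grown split parthenotes themselves. They make blastocysts erratically in home-made KSOM(aa), even in batches that pass both your checks. No one knows why.

Get a commercial single-step human IVF medium, such as GM501. From one activation, put some sister pairs in it and others in yours, with whole parthenotes beside both. Count the pairs in which both sisters become blastocysts, and use GM501 unless yours does as well. Divide 45 by that medium's complete-pair fraction, then add oocytes to cover activation, splitting and imaging losses.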